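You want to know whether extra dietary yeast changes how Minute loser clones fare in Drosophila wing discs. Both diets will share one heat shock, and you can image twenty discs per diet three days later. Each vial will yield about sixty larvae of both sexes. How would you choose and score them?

Model answer: Unequal heat shocks are the obvious worry, but the diets share one. The open issue is that a subset must represent each group, and subsets drawn from different parts of a population differ even without treatment. Likewise, a shortened DNA replication origin can seem stronger merely because the measured site now sits nearer its signal peak.

Here the parts are the sexes. Choosing more males on extra yeast would lower clone coverage and make the diet look harmful to losers.

Minute cells occupy less of the pouch in males, although border apoptosis shows no detectable sex difference. I would therefore dissect twenty females per diet and divide loser area by pouch area. I would separately count the fraction of losers dying within 8 µm of winners, imaging the full depth because dying cells tend to lie basally.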